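In transient luciferase assays in cultured human cells, an EWS/FLI low-complexity-domain mutant can look nearly dead on an isolated microsatellite yet match wild type on the native promoter containing that repeat. In Ewing sarcoma cells, the same mutant activates about half as many microsatellite targets as wild type and fails to restore colony formation. Screening on the isolated repeat alone can therefore discard a partly active mutant. Include the native promoter from the start, but do not read a full signal there as full function.

These are not like-for-like comparisons. The reporters differ in both core promoter and flanking DNA, and the sarcoma assays also change cell type, gene delivery and chromatin. Neighboring factors may compensate for the weakened domain, but the mutant could instead prefer the native core promoter or act through sites outside the repeat.

Clone about 1.6 kb of native promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. Clone the same repeat alone before a basal promoter. Make repeat-free versions of both, and credit the microsatellite only if deleting it reduces induction.

Test every mutant alongside wild type, empty vector and an EWS-domain deletion at comparable protein levels. Calculate fold induction, F, as firefly/Renilla divided by the same ratio for empty vector. One reasonable convention is to score activity as (F_mutant − 1)/(F_wild-type − 1) and set the inactive range from replicate variation in the domain deletion. Keep each reporter's score separate.

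If you plan to claim wild-type strength on the native promoter, titrate mutant and wild type at matched protein levels. A match only at high doses suggests that reporter saturation is hiding a weaker activator.

A workable way to measure endogenous activity is depletion and rescue in a Ewing sarcoma line that tolerates losing EWS/FLI. Deliver shRNA on day 1, introduce the mutant on day 5 and harvest for RNA sequencing on day 16. Measure many targets, because a mutant can rescue some and miss others. Compare against wild-type rescue, which itself restores only about three quarters of targets. Test transformation separately in soft agar.

The discrepancy is known to hold for the tyrosine-to-alanine mutant DAF at the NR0B1 promoter in HEK293-EBNA cells, with partial endogenous activity in A673 sarcoma cells. In bench experience, depletion and rescue is reliable only in that sarcoma line. Other mutants, promoters and cell lines may behave differently, so check before assuming that their reporters agree. The isolated reporter remains right for asking whether a repeat alone is sufficient.

By default, screen every mutant on the native promoter alongside the isolated repeat, and never call one inactive from the isolated repeat alone.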